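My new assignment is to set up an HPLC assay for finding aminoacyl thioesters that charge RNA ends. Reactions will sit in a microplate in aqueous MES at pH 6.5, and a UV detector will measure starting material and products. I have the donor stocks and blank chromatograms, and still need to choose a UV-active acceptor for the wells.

AMP would dissolve conveniently, but whatever the detector, its monoester suppresses acylation, probably through a higher diol pKa. I'd miss hits. Bare adenosine tracks RNA's phosphodiester much better, with negligible competition from the 5′ position.

I'll load 2 mM adenosine and 200 mM free-amine donor, wait a day, and separate under cold, mildly acidic conditions. Yield will be ester peak area over all adenosine-derived area, once I've confirmed similar UV responses. Since outside evidence is mixed, my first plate will include AMP wells to test this choice.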